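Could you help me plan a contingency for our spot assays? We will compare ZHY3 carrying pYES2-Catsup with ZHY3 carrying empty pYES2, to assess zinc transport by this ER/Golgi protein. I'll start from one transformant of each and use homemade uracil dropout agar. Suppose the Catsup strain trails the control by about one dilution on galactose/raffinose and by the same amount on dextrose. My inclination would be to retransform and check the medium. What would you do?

I would do the same. Working Catsup can slow ZHY3 by raising cytosolic zinc, but that defect appears on induction. It is what you would pursue with 20 µM TPEN, to chelate the excess, and a 3 mM ZnCl₂ plate alongside. In your scenario the lag is just as large on dextrose, where the promoter is repressed. A transporter that is not being made cannot account for it, so routine troubleshooting comes first.

Verify the plasmid by digest or sequencing. Transform it and the empty vector into the same fresh culture of ZHY3, then pick several independent colonies of each. Check the dropout recipe and pour a new batch of plates. Grow the starters to a similar phase and match their optical densities, because an uneven inoculum can shift a whole dilution series on every plate.

Spot these cultures on dextrose at 30 °C. Set aside any isolate that still lags there, and take the ones that grow like the control forward into the transport assay.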